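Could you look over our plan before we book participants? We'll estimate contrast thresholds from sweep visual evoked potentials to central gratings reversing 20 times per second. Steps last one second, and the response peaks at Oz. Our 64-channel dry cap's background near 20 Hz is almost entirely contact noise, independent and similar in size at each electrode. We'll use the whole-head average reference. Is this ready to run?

You are measuring a localized signal against a widely gathered baseline. That can waste sensitivity, because interference common to the signal's neighborhood survives the subtraction. In many grating recordings, a small occipital reference cancels enough shared background to raise z-scores, despite removing some response.

But that trade requires neighbors to share their noise, and yours don't. Subtracting the electrodes around Oz would leave its contact noise intact, add some of theirs, and take away signal. Averaging 64 independent channels, by contrast, gives you a very quiet reference. Keep the whole-head average and book your participants.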